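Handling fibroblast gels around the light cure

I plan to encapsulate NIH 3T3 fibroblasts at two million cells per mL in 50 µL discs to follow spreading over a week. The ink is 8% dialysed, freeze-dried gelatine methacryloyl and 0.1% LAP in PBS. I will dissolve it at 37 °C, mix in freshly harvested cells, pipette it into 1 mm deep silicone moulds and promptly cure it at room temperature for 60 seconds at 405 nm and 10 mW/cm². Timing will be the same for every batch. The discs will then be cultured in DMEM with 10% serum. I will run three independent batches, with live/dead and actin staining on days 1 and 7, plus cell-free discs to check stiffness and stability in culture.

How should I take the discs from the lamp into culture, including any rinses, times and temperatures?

Your cure delivers 0.6 J/cm², and LAP absorbs weakly at 405 nm, so most of the initiator will probably still be there afterwards. The radicals, however, disappear very quickly once the lamp is off. What remains is at most about 3.4 mM LAP, which 3T3 cells should tolerate for a short period. Putting a 50 µL disc into 1 mL of medium eventually dilutes that about twentyfold, and a medium change lowers it much further.

A molecule that small takes several minutes to a few tens of minutes to leave a 1 mm gel. Quick dips would therefore clean little beyond the surface, while long PBS washes would keep the cells without nutrients for no benefit. Your GelMA is already dialysed, so there should be little methacrylic acid to remove. Soaking in complete medium does the washing and feeds the cells at once.

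Each disc holds about 100,000 cells, a modest load for 1 mL of medium, and at this thickness I would not expect the centre to run short of oxygen. Heating from the lamp should also be slight, because little of the light is absorbed. GelMA can partly set as it cools before curing, which affects final stiffness, but your prompt, fixed timing should keep that consistent. The covalent network should hold at 37 °C, and your cell-free discs will show whether it does. Drying is only a concern if the discs sit uncovered, and they need no rest after curing.

I am fairly confident that ordinary handling is all you need. Within a minute or two of curing, wet the discs with complete DMEM at 37 °C, ease them out with a sterile spatula and place each in 1 mL of warm medium in a 24-well plate. Incubate at 37 °C with 5% CO₂ for about 30 minutes, then replace the medium as your only rinse. Change it again on day 1 and every two days afterwards, taking the cell-free discs through the same steps.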